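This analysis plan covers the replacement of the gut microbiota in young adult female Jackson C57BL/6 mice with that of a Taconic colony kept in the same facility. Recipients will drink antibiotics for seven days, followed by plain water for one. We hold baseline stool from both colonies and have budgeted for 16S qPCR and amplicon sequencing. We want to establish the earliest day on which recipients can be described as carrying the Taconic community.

Each recipient will live with one untreated Taconic female, because co-housing gives a donor-like community in about a day, whereas faecal or caecal gavage needs about a week. On days one and three, then weekly, we will compare donor-specific variants, native variants and unweighted UniFrac distances against both untreated colonies and antibiotics-only controls. Total 16S copies will not count as evidence, since they rebound without any transfer. Each transfer direction will get a four-week pilot, because gavage can succeed one way yet fail the other despite antibiotics, and co-housing is not a proven remedy.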